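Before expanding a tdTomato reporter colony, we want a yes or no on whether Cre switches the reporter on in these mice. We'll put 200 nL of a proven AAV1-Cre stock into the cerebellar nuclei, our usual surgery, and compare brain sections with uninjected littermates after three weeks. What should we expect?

You're using a mobile agent that leaves a permanent mark, which causes trouble whenever the conclusion depends on where the mark originated. In single-cell secretion assays, for example, antibody drifting between capture particles gets attributed to the wrong cell. Your vector may well infect parabrachial neurons, probably along the superior cerebellar peduncle, however contained the spot appears. Any reuniens or amygdala labeling therefore couldn't be assigned to the cerebellum.

But you're asking only whether the reporter responds, and a red parabrachial neuron answers that as well as a red cerebellar one. If the line works, expect bright cells at the site and labeling in distant regions, well above the littermates' background. Go ahead with your usual surgery.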